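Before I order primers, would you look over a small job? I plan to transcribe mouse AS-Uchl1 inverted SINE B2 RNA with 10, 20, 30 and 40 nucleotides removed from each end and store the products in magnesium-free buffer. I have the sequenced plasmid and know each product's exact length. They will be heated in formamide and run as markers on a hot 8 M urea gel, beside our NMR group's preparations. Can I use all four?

A hasty verdict would wrongly discard your third marker. Without magnesium, this RNA does lose its core's native base pairing when 30 nucleotides come off each end, although further 3′ trimming restores it. Fragments meant for structural work therefore need their imino proton NMR spectra, which report pairing, compared with the full-length RNA's.

Your markers, however, will run unfolded in hot urea, where migration depends essentially on length. How they pair in the storage tube has no bearing on that job. Order the primers and use all four.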